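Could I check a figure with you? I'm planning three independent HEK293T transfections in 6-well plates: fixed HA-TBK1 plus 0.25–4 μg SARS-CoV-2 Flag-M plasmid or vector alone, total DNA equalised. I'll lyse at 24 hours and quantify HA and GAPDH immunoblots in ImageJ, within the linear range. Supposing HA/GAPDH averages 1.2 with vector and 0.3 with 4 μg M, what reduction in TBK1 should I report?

I'd report a 75% reduction in HA-TBK1 with 4 μg of M plasmid, relative to vector. The ratio is 0.3 divided by 1.2, which is 0.25, so a quarter of the signal remains, a fourfold drop.

The arithmetic should be meaningful, since you're measuring within the linear range, GAPDH corrects for loading, and equalising total DNA keeps the transfections comparable. I do ask myself whether a tagged, overexpressed copy behaves like the cell's own TBK1. That would matter if you were claiming that M depletes the endogenous protein, or that this happens during infection. But your figure compares the same construct, at the same dose, with and without M. The tag and the overexpression are common to both arms, and the HA blot sees only that copy. Calling it HA-TBK1 says exactly what you measured, and the number stays the same.

For the summary, I'd normalise each dose to the vector control from the same transfection, plot all three replicates, and give the mean and standard deviation. Run any statistics on the logged HA/GAPDH ratios, matched by experiment, because the normalised controls all equal one and have no spread. The lower doses will show whether the decline is graded.

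Your sentence could read, "Co-transfection with 4 μg of Flag-M plasmid reduced GAPDH-normalised HA-TBK1 levels by 75% relative to vector at 24 hours in three independent experiments."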